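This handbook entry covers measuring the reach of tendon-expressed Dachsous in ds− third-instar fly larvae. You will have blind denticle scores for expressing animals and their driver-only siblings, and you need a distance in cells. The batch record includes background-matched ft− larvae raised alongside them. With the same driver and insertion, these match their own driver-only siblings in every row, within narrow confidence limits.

Use the ordinary comparison with ds− driver-only siblings.

1. Confirm that the record belongs to your batch. Ranges become inflated when a transgene shifts distant rows without signalling, but this one shifts nothing when its partner Fat is missing, so no further crosses are needed.
2. Subtract the sibling mean from the expressing mean for each row. Calculate confidence intervals across larvae, because denticles within one animal are not independent.
3. Report the farthest distance clearly shifted toward the tendon. Require the intervening cells to respond, since a relayed signal must pass through them.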